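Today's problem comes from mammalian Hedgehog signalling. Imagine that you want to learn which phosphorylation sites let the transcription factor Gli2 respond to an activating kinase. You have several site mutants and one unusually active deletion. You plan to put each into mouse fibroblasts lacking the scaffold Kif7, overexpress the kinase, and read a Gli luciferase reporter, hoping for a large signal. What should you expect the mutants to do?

Measure every variant with and without the kinase, in cells with and without Kif7, and make no prediction about direction.

The reason comes from fly wing discs. There, removing the related scaffold Cos2 strengthens the signal from wild-type Ci with overexpressed, membrane-tethered Fused kinase. Yet variants missing Fused sites can stay flat or fall, including a hyperactive deletion that responds strongly when Cos2 is present. Cos2 may help Fused act on an incomplete set of sites, but the cause of the fall is unknown. For your mouse cells this is a risk to check, and we cannot assume it happens.

Begin by mapping each alteration against the candidate sites. A deletion can remove inhibition and activating sites together, so confirm any attribution with point mutants.

Next, make each variant the only Gli2 source, preferably as a knock-in. Run the four conditions, with wild type alongside, and normalize to a common control from the same experiment. Compare each variant's signal with its own no-kinase value in the same background. This comparison and the cells that keep Kif7 matter most, because losing a scaffold can change both the baseline and the signalling route. Measure full-length protein too, so that you can tell less protein from less activity.

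Then test natural Hedgehog stimulation in cells that keep Kif7, with and without the endogenous kinase's activity. This corresponds to examining the fly's anterior-posterior border. Keep the overexpression assays as well, since natural signalling can hide partial defects.

If your argument rests on a decrease, repeat it in cells that differ only in added kinase, confirming that wild type rises. Then try a kinase-dead version. A similar fall implicates excess protein, and no fall implicates catalytic activity.

Use the Kif7 knockout for variants that rise along with wild type. Where only wild type rises, judge the variant in cells that keep Kif7.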